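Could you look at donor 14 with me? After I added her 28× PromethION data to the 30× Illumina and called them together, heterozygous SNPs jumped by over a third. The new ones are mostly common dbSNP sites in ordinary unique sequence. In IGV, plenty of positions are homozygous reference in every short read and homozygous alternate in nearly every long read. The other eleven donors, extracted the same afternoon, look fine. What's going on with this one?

Her Illumina and PromethION data almost certainly come from two different people. Opposite homozygous genotypes look heterozygous when pooled, and people differ mostly at common SNPs. Modest contamination would leave a mixture of alleles in the long reads, so this looks like a wrong tube, barcode or file.

Set her combined calls aside and work through these steps:

1. Run Somalier or Picard CrosscheckFingerprints on all twelve donors, keeping the platforms separate. Give each BAM a distinct sample name so they are not merged.
2. Look for a match to another donor. A reciprocal swap would have spoiled a second sample, so expect either one donor used twice or someone outside this set.
3. Establish which dataset is hers, since the Illumina could be the wrong one. Check sex, then compare with earlier genotypes or type 20 to 30 discordant SNPs in her original blood or a fresh sample.
4. Trace the wrong dataset through the sample sheet, barcodes and file paths, and ask the facility what ran alongside it.

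If it is a file mix-up, recover the right reads and call again. Otherwise, resequence from verified material, using the confirmed dataset alone meanwhile.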